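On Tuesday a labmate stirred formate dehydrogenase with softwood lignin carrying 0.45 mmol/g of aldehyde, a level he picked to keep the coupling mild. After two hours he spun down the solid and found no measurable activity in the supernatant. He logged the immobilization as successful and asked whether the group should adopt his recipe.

It is too early to adopt it, because the bound enzyme may be largely inactive. Sparse aldehydes on lignin can sharply lower recovery, probably because exposed hydrophobic backbone harms protein more than additional bonds do. He should repeat the coupling at about 1.5 mmol/g, or on hydrophilically coated lignin, keeping loading and time unchanged. He should also offer enzyme to borohydride-quenched carrier, where substantial binding would reveal background adsorption. The trend may vary between enzymes, so activity per gram of washed solid should decide the recipe.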